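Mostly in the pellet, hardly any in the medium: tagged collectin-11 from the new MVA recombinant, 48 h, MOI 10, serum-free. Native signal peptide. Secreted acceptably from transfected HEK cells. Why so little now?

Most likely the infection is overwhelming the secretory pathway. Collectin-11 needs collagen hydroxylation and assembly to leave the ER, and after 48 hours at MOI 10 without serum, the cells will be in poor shape for either. The signal peptide worked in HEK cells, so I'd leave it for now.

Compare MOIs of 1, 3 and 10 at 24 and 48 hours, with and without fresh ascorbate at 50 µg/mL. Ascorbate shortage is my second suspect, since underhydroxylated collagen domains are retained. Include a well with 2% serum to support the cells, and blot equal proportions of medium and pellet for the tag.

The other good possibility is that it's secreted but sticks, because collectin-11 binds stressed and dying cells. Check this first by washing intact cells for ten minutes in cold buffer with 5 to 10 mM EDTA, then blotting the cleared wash. If that releases it, make the wash part of your harvest and restore calcium afterwards.

If it stays inside under all conditions, sequence the viral insert, especially the signal peptide and tag junction. If that's correct, try another host cell or a weaker early promoter, or simply produce it in HEK cells. If you rebuild and can spare the collagen domain, compare a virus without it, since collagen-containing fusions of the related SP-D can yield well from plasmid but poorly from a vaccinia genome. That's untested for collectin-11 or MVA, and may not explain retention.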